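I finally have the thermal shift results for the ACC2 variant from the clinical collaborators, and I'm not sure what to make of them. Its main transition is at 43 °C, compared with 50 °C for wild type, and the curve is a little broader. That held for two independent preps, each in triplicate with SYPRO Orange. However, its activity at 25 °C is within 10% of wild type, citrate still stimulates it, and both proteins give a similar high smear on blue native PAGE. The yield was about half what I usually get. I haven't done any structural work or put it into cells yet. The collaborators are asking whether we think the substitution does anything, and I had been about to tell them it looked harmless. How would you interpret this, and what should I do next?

I wouldn't call it harmless. A reproducible 7 °C drop suggests a destabilised protein that works normally once folded and kept cool, and the lower yield fits that. With a broad transition at 43 °C, some may already be unfolding at body temperature, which your activity assay and native gel would miss. The likeliest consequence is less ACC2 in cells, although a dye-based melting temperature can't establish that.

For now, I'd tell the collaborators: "The variant has near-normal activity at 25 °C but is reproducibly less thermally stable. We are testing whether that matters at body temperature, and can't yet say whether it is clinically relevant."

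The quickest next experiment is a heat challenge. Hold both proteins at 37 °C at matched concentrations, sample at 0, 15, 30, 60 and 120 minutes, and assay at 25 °C. Include controls on ice and a 40 °C series, with and without 10 mM citrate, since polymerisation may protect the protein. Spin a portion of each sample and run the supernatant on a gel to see whether lost activity tracks aggregation. Also assay directly at 37 °C, including a citrate titration, to catch a defect that reverses on cooling.

Then express both in cells, such as HEK293T, with a co-expressed reporter to normalise for transfection. Compare soluble and total protein by western blot, and follow turnover with a cycloheximide chase over about 24 hours. Lower levels that recover at 30 °C would support a folding defect. Use full-length ACC2 here, since purification constructs often omit the mitochondrial targeting region. Patient cells are better still if they express enough.

If activity and abundance both hold up at 37 °C, the shift may well be tolerated. Structural work can wait, as it would probably show a normal fold. Meanwhile, ask about zygosity, segregation and population frequency, because even a real protein defect may not explain the patient's condition.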